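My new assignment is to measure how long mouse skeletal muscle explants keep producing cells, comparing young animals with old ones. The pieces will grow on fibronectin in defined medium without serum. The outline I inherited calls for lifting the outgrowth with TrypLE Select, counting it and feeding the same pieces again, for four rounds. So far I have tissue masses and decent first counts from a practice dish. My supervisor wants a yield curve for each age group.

I need to think about what a falling curve would mean. A cell only gets counted if it both leaves the muscle and holds on to the dish. After round one, the dish has been exposed to protease too, and a few minutes may be enough to remove its fibronectin. With no serum to supply attachment proteins, cells could come out, ball up or crawl back. Following the outline, I might label that as aging. Extra washing would not mend it, and I cannot assume that the cells lay down enough matrix themselves.

So I will renew the coating after each collection in both age groups. First I take off the medium and wash with calcium- and magnesium-free saline. Next comes 1× TrypLE Select at 37°C, just until the outgrowth releases and for no more than about eight minutes. I dilute and recover the cells, then rinse carefully around the pieces. Now comes the essential addition: I submerge the surface and tissue in 10 µg/mL fibronectin in saline for 30 minutes, using about 5 mL for a 100 mm dish at 37°C. Finally I change to complete defined medium, incubate, and repeat near confluence, perhaps a week later.

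I should watch for spreading over the next few days. If each piece is ringed by aggregates and naked plastic, I will film it to see whether cells emerge and turn back.

I am borrowing this idea from scant experience with heart tissue, where loss of the coating is only inferred. Muscle in our incubator may behave differently. Before the main experiment, I will therefore give equal masses from several mice either ordinary feeding, the fibronectin soak, or fresh medium supplemented with 10 µg/mL fibronectin. Viable yield per milligram and the ratio of round two to round one will show me which handling to use for the age comparison.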